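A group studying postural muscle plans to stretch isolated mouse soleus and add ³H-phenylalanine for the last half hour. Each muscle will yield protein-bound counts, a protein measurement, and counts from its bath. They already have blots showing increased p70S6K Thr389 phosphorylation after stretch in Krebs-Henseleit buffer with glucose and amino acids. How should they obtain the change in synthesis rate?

Suppose a muscle incorporates R nmol phenylalanine per mg protein per hour. With abundant phenylalanine outside (2.7 mM), its precursor pool approaches the bath's specific activity, B cpm per nmol. After t hours, protein carries A = R × B × t cpm per mg. Hence R = A/(B × t), and the stretch effect is R(stretched) − R(resting).

Dividing by B corrects for labeling strength, but both rates still depend on what the bath lets the muscle do. Phosphorylation lies upstream and appears nowhere in the equation. In mouse extensor digitorum longus, it can rise in Krebs-Henseleit buffer with glucose and 1× MEM amino acids while the difference in R stays undetectable. In high-glucose DMEM, both respond.

It follows that the group should start with DMEM containing 25 mM glucose and judge it by R. The supporting evidence is narrow and does not cover soleus, so they should pilot stretched and resting soleus, measure signaling in that same medium, and size the main experiment from the incorporation effect and its variance.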